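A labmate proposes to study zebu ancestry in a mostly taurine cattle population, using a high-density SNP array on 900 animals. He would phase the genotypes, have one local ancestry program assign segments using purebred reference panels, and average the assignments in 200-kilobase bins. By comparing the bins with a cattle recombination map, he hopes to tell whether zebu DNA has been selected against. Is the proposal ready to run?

Correlating one set of assignments with recombination is routine, but it treats inferred segments as though they were observed. The array reads alleles, and software decides where the segments lie. In Europeans, Neanderthal maps made by different programs line up well above several megabases and only weakly at tens to hundreds of kilobases. Those distances need not carry over to cattle arrays, but a similar problem would make his conclusion depend on his software.

He should add a second program on the same animals, and derive frequencies from both average probabilities and thresholded assignments. Changing the threshold alone can reveal trouble but cannot rule it out. Next he should interpolate onto an even grid and take maximal overlap Haar wavelet coefficients. At each scale, he should correlate these between maps and against recombination, with length weights and leave-one-chromosome-out errors. A negative fine-scale result also calls for running the programs on simulated neutral hybrids, to see whether they create it.

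He can proceed wherever the maps agree and share the recombination trend. Failing that at 200 kilobases, he should first try retreating to scales that pass.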